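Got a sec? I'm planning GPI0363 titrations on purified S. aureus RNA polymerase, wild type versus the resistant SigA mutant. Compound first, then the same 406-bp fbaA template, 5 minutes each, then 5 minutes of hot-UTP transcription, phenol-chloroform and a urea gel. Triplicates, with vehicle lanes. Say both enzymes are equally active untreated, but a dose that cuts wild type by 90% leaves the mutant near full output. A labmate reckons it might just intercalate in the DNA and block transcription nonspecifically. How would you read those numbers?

Let's draw what your labmate's idea predicts. If the compound simply intercalates and makes the template unreadable, both enzymes face the same damaged track, because the DNA, dose and timing are identical. Both should fall together. Instead we have roughly 10% output against nearly 100%, so the mutant itself shows that the template remains usable at that dose.

Could the mutant just have spare capacity that hides the inhibition? Equal untreated activity argues against that, and we would need a deeply saturated assay to conceal a tenfold loss. We could also imagine a SigA substitution that specifically tolerates drug-bound promoter DNA. That isn't strictly excluded, but it would have to give almost complete rescue, and it would still be a SigA-dependent effect rather than a general blockade.

So we read these numbers as selective inhibition of SigA-dependent transcription, with the mutation sufficient to confer resistance in the purified system. Nonspecific intercalation doesn't explain them, although it could appear at higher doses if both curves fall. Run the titrations as planned and report the IC50 shift, or a lower bound if the mutant never reaches half inhibition. We would need a binding experiment only to claim that GPI0363 contacts SigA directly.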